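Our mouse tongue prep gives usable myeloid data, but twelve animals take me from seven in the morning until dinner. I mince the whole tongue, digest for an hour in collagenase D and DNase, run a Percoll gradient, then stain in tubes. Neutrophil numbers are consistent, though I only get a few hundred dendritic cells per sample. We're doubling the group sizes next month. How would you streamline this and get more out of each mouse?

I'd drop the Percoll and stain in 96-well plates. The gradient costs time and loses scarce cells, and a viability dye plus CD45 can usually separate leukocytes from tongue debris. Before switching, split the digests from three or four mice and compare bead-based counts with and without Percoll.

Mince each tongue with scissors directly in its tube, holding samples on ice until the batch is ready. Digest in 1 to 2 mL with about 2 mg/mL collagenase D and 0.1 mg/mL DNase I for 45 minutes at 37°C, shaking. Stop with cold buffer containing serum and 5 mM EDTA, pipette thoroughly, and press through a 70 µm strainer with a generous rinse. Spin at 400 g for five minutes, transfer to the plate, Fc block, and stain with one master mix. Use a deep-well plate if the pellets are bulky.

For more dendritic cells, stain the entire sample and acquire nearly all of it. They are sparse in tongue, so expect a modest gain. If you exclude CD64+ cells as macrophages, gate the Langerin+ or EpCAM+ dendritic cells first, since in tongue these are CD64-high. Routine digestion can also leave them trapped in the epithelium. If they matter, test trimming away the muscle and digesting with 1 mg/mL trypsin, 2.4 mg/mL collagenase IV and DNase I for the same 45 minutes, or peeling the epithelium after dispase and digesting it separately, checking that your markers survive. Pool two tongues only if you need subsets, since that halves your sample size.

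Without the gradient, acquisition may become the bottleneck. Refilter just before running, and consider a CD45 fluorescence threshold after checking that it keeps dim cells. If debris remains unmanageable, magnetic CD45 enrichment is the best fallback.

For 24 mice, run two staggered batches of twelve with groups balanced across them, ideally with a second person harvesting. Label tubes and prepare compensation controls the day before. After staining, fix in 2% paraformaldehyde for 15 to 20 minutes, wash, and keep cold and dark to acquire next morning. Check once that your tandem dyes tolerate this, as it takes the whole cytometer session out of harvest day.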